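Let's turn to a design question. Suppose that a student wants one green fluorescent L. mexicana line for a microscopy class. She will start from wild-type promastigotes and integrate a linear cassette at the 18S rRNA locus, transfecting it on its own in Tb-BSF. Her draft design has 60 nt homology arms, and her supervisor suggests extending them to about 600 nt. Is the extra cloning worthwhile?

Yes, it is. Longer arms are wasted effort when Cas12a cuts the locus, because 60 nt then works as well as 600 nt in Tb-BSF. For a large library in such a line, you would gain by moving to the Lonza Basic Parasite kit protocol.

But her cells are wild type, so no Cas12a is there to make the cut. Without cutting, 60 nt arms fail, whereas 600 nt arms give integrants. She also needs only a few clones. She should lengthen the arms and transfect in Tb-BSF as planned.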